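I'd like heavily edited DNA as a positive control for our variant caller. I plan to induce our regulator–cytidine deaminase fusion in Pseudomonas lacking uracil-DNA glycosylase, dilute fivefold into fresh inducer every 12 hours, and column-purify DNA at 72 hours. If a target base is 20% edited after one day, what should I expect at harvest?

Your altered cells will spend days multiplying alongside less altered ones, and whichever grow fastest will gain. Heat-sensitive yeast mutants can regain their unstable protein during propagation, possibly because cells with compensating mutations take over.

In your flask, the advantage would lie with lightly edited cells. Simple accumulation predicts nearly 50%, but you could get less than 20%, leaving you a weak control.

Editing in this system can crest at about 24 hours and then drop across promoters, even with your gentle passaging, probably because edited cells are outgrown. The size of the drop has to be measured. Freeze pellets at 12, 24, 48 and 72 hours, Sanger-sequence several targets, and extract from the most edited sample. If you can harvest only once, choose 24 hours.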